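It is easy to conclude that cells must touch to exchange lipid when none passes between them across a fine porous membrane. Yet unfiltered medium from the donors can transfer it, so the membrane may simply be holding back large carriers.

Protein clumped on beads can mislead too. Overnight digestion at room temperature reveals fewer proteins than a rapid, hot protocol, possibly because the enzyme cannot enter the clumps, while the recovered fragments look thoroughly digested. Both methods report only what was reachable.

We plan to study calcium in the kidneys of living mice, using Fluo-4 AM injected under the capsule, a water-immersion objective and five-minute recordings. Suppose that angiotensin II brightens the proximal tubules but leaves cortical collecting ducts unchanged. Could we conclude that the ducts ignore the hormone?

This negative depends on a probe crossing tissue, and an obstructed probe produces silence regardless of biology. Like the blocked lipid, the dye may never arrive. Like the well-digested fragments, the bright tubules vouch only for themselves. We could wrongly dismiss a real response.

Subcapsular Rhod-2 AM barely labels collecting ducts, even with an anion transport inhibitor, probably because access is poor. Suspect the same of Fluo-4 AM. Deliver it by micropuncture into a distal tubule or nearby interstitium, and require duct cytoplasm brighter than uninjected regions, plus a response to local ATP, before accepting a negative. Judge positives against equally long baselines and vehicle controls, since Rhod-2 reveals spontaneous, roughly threefold peaks in flowing ducts.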